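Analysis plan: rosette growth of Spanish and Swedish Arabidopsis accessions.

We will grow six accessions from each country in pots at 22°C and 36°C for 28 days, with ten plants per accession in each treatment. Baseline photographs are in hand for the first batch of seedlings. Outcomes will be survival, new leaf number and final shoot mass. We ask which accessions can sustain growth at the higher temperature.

Scoring failure under default chamber humidity as heat sensitivity would misclassify accessions that can grow at 36°C in moist air. Irrigation alone is unlikely to offset the evaporative demand. We will therefore maintain at least 80% relative humidity throughout heating, logged at canopy level, and infer tolerance only from runs meeting that condition. Drier runs will be reported separately and repeated. Because this cutoff has limited support, failing accessions will be retested at 36°C under both 80% and 90% humidity before classification. Each conclusion will specify temperature and humidity together.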